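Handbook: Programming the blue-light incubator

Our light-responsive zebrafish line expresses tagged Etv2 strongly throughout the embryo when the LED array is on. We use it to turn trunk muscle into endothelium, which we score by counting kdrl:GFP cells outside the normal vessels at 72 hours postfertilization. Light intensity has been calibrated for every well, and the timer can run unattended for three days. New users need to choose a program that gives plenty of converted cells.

Most people first set the lamp to fire every morning and evening. However, Etv2 normally acts briefly, and repeating it can erase the response. With heat induction, one pulse gives plentiful ectopic kdrl:GFP, while four pulses 12 hours apart give essentially none. That evidence is qualitative, so check it with light.

1. Start with one exposure at 24 hours, because fast muscle responds at roughly 22 to 30 hours.
2. Compare one, two and four exposures, 12 hours apart, with identical starting and imaging ages. This step matters most, because it reveals whether repetition costs you cells.
3. Illuminate siblings lacking inducible Etv2 equally, so that you can recognize light damage.
4. Measure Etv2 protein and transcript between exposures, since lingering expression makes separate pulses effectively continuous.
5. Inspect native vessels and hearts, because dim vessels suggest toxicity or lost identity, and edema signals harm.
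6. Add continuous illumination with and without a dark recovery period, because systems differ. Cultured human cells can convert during days of uninterrupted ETV2.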